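Just one residue follows the phosphoserine at the tip of a certain ion channel's tail. Delete it, and binding to the partner 14-3-3 seems to vanish in cells. A synthetic, fully phosphorylated version still binds, though: the deletion hampers phosphorylation too, magnifying the apparent loss of affinity.

In the fly receptor Robo3, a domain swap meant to prevent cleavage fails to do so, and instead disconnects a partner that boosts surface levels. Poor signalling could be misread as a need for cleavage. Both edits reach beyond their targets.

**Exercise.**

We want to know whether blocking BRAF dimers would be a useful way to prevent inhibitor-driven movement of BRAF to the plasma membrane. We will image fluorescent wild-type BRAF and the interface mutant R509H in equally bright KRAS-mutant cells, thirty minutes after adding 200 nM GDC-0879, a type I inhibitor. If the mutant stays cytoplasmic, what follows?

**Solution.** One edit is standing in for the removal of one function, although overlapping functions tend to be damaged together. As the tail must acquire phosphate and Robo3 must engage its partner, BRAF must bind drug. A mutant that binds less would make dimer blockade look more promising than the evidence warrants.

R509H does bind less readily: its affinity for type I inhibitors is down about four- to sevenfold, unlike its normal affinity for type II. Cytoplasmic fluorescence alone therefore cannot show that recruitment needs dimers.

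Phosphate can be built into a peptide, but occupancy by a reversible drug has to be established by dosing. Measure this compound's binding to each purified kinase domain, then image over a correspondingly extended range, with a parallel dimer assay. The strategy gains support if a comparably occupied mutant neither dimerizes nor moves.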